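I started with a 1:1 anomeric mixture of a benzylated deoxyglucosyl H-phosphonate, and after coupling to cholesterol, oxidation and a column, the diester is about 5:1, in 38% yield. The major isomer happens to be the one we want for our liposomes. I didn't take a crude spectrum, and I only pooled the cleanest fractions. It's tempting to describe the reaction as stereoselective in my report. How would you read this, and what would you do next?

I'd read this as enrichment, most likely from your fraction cutting or faster decomposition of one anomer. Your yield amounts to about 32% major and 6% minor, each from 50% available, so no selectivity is needed to explain it. For now, report "isolated in 38% yield as a 5:1 anomeric mixture after chromatography".

Check any remaining fractions for the missing anomer. Then repeat on a small scale, taking quantitative phosphorus spectra with an internal standard before coupling, after oxidation and after workup. A 1:1 crude implicates the column, a falling glycosyl phosphorus total indicates decomposition, and leftover starting anomer suggests different coupling rates. Over 50% yield of one anomer would demonstrate anomeric conversion.

Decomposition in pyridine may be displacement by the solvent. If you find glycosyl pyridinium (hemiacetal mass plus 62, positive mode), try hindered 2,6-lutidine in both stages, allowing about a day for coupling.

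Use 1% triethylamine on the column, and recheck the ratio before making liposomes, since deoxyglycosyl phosphates hydrolyse easily.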